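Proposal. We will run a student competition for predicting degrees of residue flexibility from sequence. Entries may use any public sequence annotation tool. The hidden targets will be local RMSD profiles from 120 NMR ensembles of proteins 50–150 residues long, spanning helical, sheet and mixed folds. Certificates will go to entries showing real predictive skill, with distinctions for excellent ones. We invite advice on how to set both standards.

Review. Entrants can obtain a rough classification of every test item almost for free. If the answer tends to differ between classes, submitting the classification itself earns marks, and a standard based on chance will reward people who have added nothing.

In this competition, anyone can predict secondary structure, and loops generally show more ensemble spread than strands or helices. That holds within ordered regions, so discounting disorder would not close the gap. Certificates for a positive correlation would go to relabelled secondary structure predictions.

Enter that shortcut yourselves, and require students to beat it. The organisers' entry should be PSIPRED output with helix = 1, strand = 2 and coil = 3. Score each protein by Spearman correlation, giving ties their average rank. Award a certificate when the median per-protein gain over your entry is positive and a Wilcoxon signed-rank test supports it. Warn students that this is demanding, as established disorder and B-factor predictors may not qualify.

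For distinctions, avoid a threshold such as 0.9. Even a simulator given the structure typically manages only about 0.7 on proteins like these. Run CABSflex on one model per target to confirm the scale, and provisionally award distinctions to certified entries with a median near 0.6 or above.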